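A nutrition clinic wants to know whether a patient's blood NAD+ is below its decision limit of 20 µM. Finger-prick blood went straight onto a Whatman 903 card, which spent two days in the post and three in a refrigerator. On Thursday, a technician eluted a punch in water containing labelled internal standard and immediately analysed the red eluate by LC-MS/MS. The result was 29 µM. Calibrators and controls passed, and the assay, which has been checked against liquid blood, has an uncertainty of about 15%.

The interpretation follows from tracing what happens between the finger and the detector.

1. Let C be the concentration in the blood at collection. NAD+ declines on an untreated card, leaving a fraction R. After a couple of days at room temperature, expect something like 60% to remain, with slower loss in the refrigerator.

2. Elution recovers only part of what remains. The internal standard corrects for losses after it is added, but cannot account for NAD+ left in the paper. Call the uncorrected recovery E, which is at most 1.

3. Let F be the fold change between elution and measurement. The reading M is then approximately C × R × E × F, so C ≈ M / (R × E × F).

4. Decide whether F could exceed 1. That happens when water eluates are stored. Over weeks, even at −20 °C, their NAD+ can double or more, probably because enzymes wash off the card along with the red protein. A high reading then cannot exclude deficiency. Laboratories that store extracts prevent this by adding two volumes of acetonitrile before freezing or by collecting on guanidinium-coated cards.

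5. Apply that to this sample. All five days of waiting were spent on the dry card, and the eluate was analysed as soon as it was made. Its colour shows that protein eluted, but there was no period of liquid storage in which NAD+ could accumulate. F is therefore 1.

6. With F = 1 and R × E no greater than 1, C is at least M, within analytical error. Taking 15% off the result gives 29 × 0.85, or about 25 µM, which still exceeds 20 µM.

The ordinary reading of the result as a lower bound is correct. Report that the patient's NAD+ is above the decision limit, noting that time on the card may have lowered the number. No repeat collection is needed to answer the clinic's question.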